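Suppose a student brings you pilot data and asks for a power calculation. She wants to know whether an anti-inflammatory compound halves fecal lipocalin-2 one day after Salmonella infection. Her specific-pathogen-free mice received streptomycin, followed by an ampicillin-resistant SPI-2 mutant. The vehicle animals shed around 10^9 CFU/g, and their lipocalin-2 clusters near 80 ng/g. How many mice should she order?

Before calculating anything, ask what the compound would have to suppress. Inflammation begins at about 200 ng/g, so her controls show essentially none. Adding animals will not fix that.

It is tempting to reason that SPI-1 drives early colitis, her mutant has SPI-1, and a full gut must therefore be inflamed. But the outcome also depends on the microbiota that the antibiotic leaves behind. After streptomycin, a SPI-2 mutant can flourish while the mucosa stays quiet on day one.

Have her repeat the pilot with ampicillin, which her strain already resists. She should gavage 20 mg of the sodium salt in 50 µL sterile water, once, and infect orally with 5 × 10^7 CFU after 24 hours. Lipocalin-2 should be low just before infection and far above threshold a day later, with cecal histology to match. The gain can be around a hundredfold, although the evidence is limited and her colony may differ.

Then she can calculate group sizes from the new mean and variance, and give both arms that same pretreatment.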